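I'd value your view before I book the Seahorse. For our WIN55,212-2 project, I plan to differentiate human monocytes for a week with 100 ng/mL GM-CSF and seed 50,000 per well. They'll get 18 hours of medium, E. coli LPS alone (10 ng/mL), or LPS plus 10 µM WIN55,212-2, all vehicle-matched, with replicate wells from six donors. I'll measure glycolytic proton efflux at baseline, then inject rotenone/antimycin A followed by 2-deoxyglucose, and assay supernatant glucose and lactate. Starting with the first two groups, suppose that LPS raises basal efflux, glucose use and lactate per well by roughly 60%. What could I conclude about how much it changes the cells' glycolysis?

Consider what a macrophage goes through here. It senses LPS within minutes, then spends hours making cytokines and adjusting its metabolism. Could that activation kill it? Human GM-CSF macrophages generally tolerate 10 ng/mL LPS for 18 hours well. Any deaths would also make your per-well increase an underestimate: losing 10% would mean a rise of about 78% per survivor. Conversely, explaining the whole increase by cell number would require 60% more cells in the LPS wells, which is implausible overnight for equally seeded, barely dividing cells.

Next, the cell is washed, loses its LPS and accumulated cytokines, and waits about an hour in assay medium without CO2. Provided it has glucose, it should keep its activated state, since changes in transporters and enzymes outlast that wait. Your supernatants offer a good check, because they record metabolism before any washing. Their agreement with the efflux argues against either a transfer artefact or selective detachment.

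Finally, the cell acidifies its surroundings with respiratory CO2 as well as lactate. Your rotenone/antimycin A step allows correction for that, 2-deoxyglucose confirms dependence on glycolysis, and the matching lactate rise supports the assignment independently.

You could reasonably conclude that LPS raises basal glycolysis by roughly 60%, about 1.6-fold, under these conditions, and that this very likely reflects a similar change per cell. Use the pre-injection glycolytic efflux for that figure, since the rate after rotenone/antimycin A measures compensatory glycolysis. A nuclear count afterwards would refine the per-cell value. I'd book the instrument.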